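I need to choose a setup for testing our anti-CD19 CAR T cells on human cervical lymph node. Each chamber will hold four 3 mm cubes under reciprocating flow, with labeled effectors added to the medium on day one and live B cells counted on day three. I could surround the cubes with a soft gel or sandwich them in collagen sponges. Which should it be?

Sponges look more accessible, but an open boundary allows traffic both ways. Where liquid keeps moving across one, lightly held contents tend to drain out.

My lightly held contents are the target cells themselves. Tonsil in sponges loses lymphocytes, probably for want of anchorage, and becomes less viable, and I expect the same of nodes. I would be sacrificing the population I need to measure, and might mistake its disappearance for killing.

Would gel block the effectors? Pore size says it should, yet CAR T cells do reach agarose-embedded tissue in small numbers and reduce live B cells within two days. I could not have deduced that, and their route is unknown.

I will use 300 µL of 0.5% agarose at 40 °C per chamber, let it set, and keep the tissue embedded throughout perfusion. Matched cubes given untransduced T cells will be my reference for killing.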